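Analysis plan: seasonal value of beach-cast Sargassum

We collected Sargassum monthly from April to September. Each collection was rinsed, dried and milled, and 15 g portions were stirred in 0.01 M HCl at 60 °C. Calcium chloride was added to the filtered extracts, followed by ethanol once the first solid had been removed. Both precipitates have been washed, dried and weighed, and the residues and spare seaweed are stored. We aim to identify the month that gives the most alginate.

The primary outcome will be alginate yield calculated from measured uronic acids. Acid this dilute releases fucoidan but little alginate, so the calcium pellet may hold more fucose than mannuronic acid. Its weight could overstate yield severalfold and put the months in the wrong order.

Portions of seaweed, residue and both precipitates will be hydrolysed in 72% sulfuric acid (30 °C, one hour), then 4% (121 °C, one hour), alongside a known alginate to estimate recovery. We will determine mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography, and ash separately.

The alginate fraction will be 0.907 times the summed, recovery-corrected mass fractions of the two uronic acids. Yield (%) will be 100 × pellet mass × alginate fraction ÷ dry mass of rinsed seaweed.

Alginate that escapes into the ethanol precipitate will be reported separately, and each solid will be named by its sugars. For each sugar, the combined mass in the precipitates should not exceed that in the seaweed minus that in the residue.

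Evidence for the size of the bias is limited and comes from kelp, so we will analyse every month's material directly.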